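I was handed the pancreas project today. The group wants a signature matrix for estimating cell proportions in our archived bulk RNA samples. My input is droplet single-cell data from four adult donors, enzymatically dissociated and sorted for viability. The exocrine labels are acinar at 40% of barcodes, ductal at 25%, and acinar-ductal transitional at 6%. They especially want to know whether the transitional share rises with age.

Everything downstream depends on that transitional label. If its signature is simply acinar plus ductal, deconvolution will trade signal among three columns, and an age trend could mean nothing.

My first instinct is that 6% is too much for one kind of doublet. But the loading table only describes cells meeting by chance. Acinar and duct cells are physically joined, and some pairs will get through both enzymes and sorter. Overall estimates near 30% are plausible in epithelia. Here, fAB / (2 × fA × fB) gives 0.06 / (2 × 0.40 × 0.25), or 30%. That assumes random pairing and overshoots if these types preferentially stick together. An extreme value in any donor would send me to check digestion, ambient RNA and whether real cells are mixed in.

I'll go back to unintegrated data and cluster donor by donor. Cell cycle scoring comes first, because I want to keep any MKI67-positive proliferating cluster despite its high counts.

Then I have four questions. Are UMI and gene counts higher than in both parents? Does the cluster lack markers of its own? Do DoubletFinder calls pile up there, using a 20% expected rate, pN = 0.25 and a pK sweep for each donor? Finally, can I recreate it from its parents? I'll take mean normalized expression for acinar and ductal cells separately, average the two, and look for a correlation of at least 0.99 with the cluster mean. I need the correlation with each parent too, since related cells resemble one another anyway.

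Four yeses mean I drop it and record putative doublets. Afterward I'll pool the cleaned donors and repeat at 10% for rarer clusters.

These cutoffs aren't proof, and acinar cells can acquire ductal features, so anything with singlet-level counts or distinctive genes stays. I'll check whether it appears under other dissociation protocols and fits lineage tracing, and request staining of intact sections. It gets a transitional column only if individual cells show both programs.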